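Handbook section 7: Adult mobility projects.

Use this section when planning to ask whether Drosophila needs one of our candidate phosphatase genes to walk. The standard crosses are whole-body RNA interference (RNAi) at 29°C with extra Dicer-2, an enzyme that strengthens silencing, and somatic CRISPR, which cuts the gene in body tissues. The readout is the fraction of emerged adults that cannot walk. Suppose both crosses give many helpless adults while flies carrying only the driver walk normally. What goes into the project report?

A quick report would say that two methods prove the phosphatase necessary, and it could name a gene that flies can manage without. For Drosophila pkm, strong RNAi and somatic CRISPR both leave adults stuck in food, but germline nulls, which inherit a disabled gene, do not get stuck. How often other genes behave this way is not established, so follow these steps for each candidate.

1. Obtain two independent nulls and confirm them by sequencing. If none exist, use germline CRISPR with four guides and keep frameshifting deletions. Start early, because this takes several generations and the conclusion depends mainly on these flies.

2. Raise the nulls beside both reagent crosses and driver-only controls, all at 29°C. Otherwise a temperature difference could pass for a genetic one.

3. Invert the vials before adults emerge, then count mobile and immobile flies. Helpless adults would otherwise disappear into the food and be missed.

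4. If the nulls share the defect, claim a requirement, preferably after rescuing them with a restored gene. If they walk normally, call the gene dispensable for walking under these conditions. Subtler functions remain possible.

5. To explain a mismatch, run each reagent in both null and wild-type backgrounds. Count only true nulls in the former, since a remaining good copy gives the reagent a target. Compare each group with its reagent-free siblings, which share its rearing conditions.

6. Interpret each reagent separately. A defect that persists with no functional target is an artifact of that reagent. One that disappears suggests that nulls compensate for the loss or, with CRISPR, that the harm comes from cutting sites the null no longer has.

Until the nulls are scored, write only that the reagents produce immobile adults, and leave the word "required" out of the report.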